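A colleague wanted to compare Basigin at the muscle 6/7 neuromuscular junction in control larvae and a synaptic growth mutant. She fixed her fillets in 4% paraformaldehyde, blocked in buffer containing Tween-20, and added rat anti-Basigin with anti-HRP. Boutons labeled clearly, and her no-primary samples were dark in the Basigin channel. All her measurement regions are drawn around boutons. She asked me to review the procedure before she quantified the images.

Her procedure suits her question, and she can go ahead. The order of fixation and staining becomes a problem with this antibody when someone wants to see Basigin in the epidermis. That tissue can appear empty in fixed-first fillets despite bright neurons and junctions, and it calls for 15 minutes of primary on live tissue before fixation.

Every region she measures is at a neuromuscular junction, where Basigin stains adequately after fixation. She is reading the signal in the structure she cares about, without using it to vouch for another tissue. She has also used Tween-20, which the rat antibody is reported to need, and her no-primary samples argue against background from the secondary. There is no reason to repeat the dissections with live labeling.

I advised her to confirm that both genotypes were processed together and imaged at identical, unsaturated settings. She can then outline junctions using the HRP channel, subtract local background and compare mean Basigin intensity, treating each larva as a biological replicate.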